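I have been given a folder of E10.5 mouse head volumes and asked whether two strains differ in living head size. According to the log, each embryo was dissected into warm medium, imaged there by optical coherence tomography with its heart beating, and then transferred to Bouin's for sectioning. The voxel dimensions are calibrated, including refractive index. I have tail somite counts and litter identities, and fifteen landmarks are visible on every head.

The word Bouin's makes me check the order of events. When young heads are imaged after that fixative, they can be a little more than a quarter smaller in every length, however good the instrument. With data like those, I would provisionally divide centroid size by 0.735. I would also worry about shape, particularly if the specimens had been scanned in air.

These hearts were beating during imaging, and the heads were supported by medium. Fixation came after the volumes were saved, so they contain no fixation loss to undo. Applying the divisor would make the heads about 36% too large. The ordinary analysis is the right one.

1. I will inspect each volume for motion artefacts and dissection damage, with strain labels hidden.
2. I will place the same fifteen landmarks on every head and convert the coordinates to millimetres using the existing calibration.
3. For each head, I will average the coordinates to find the centroid, sum the squared distances of the landmarks from it, and take the square root.
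4. I will landmark about ten heads again on another day, to see how my own error compares with the variation among embryos.
5. I will model centroid size on strain and tail somite count, with litter as a random effect, so that a slightly older litter does not pass for a larger strain.
6. I will report the strain means and their difference with a confidence interval, stating that they describe live, newly dissected embryos and were not rescaled.

If someone later wants to match the sections to these volumes, processing will matter for that job. Labs get mixed results on how much tissue contracts, so I would have them measure the same heads before and after our own procedure instead of trusting a borrowed number. For today's question, I can start landmarking.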